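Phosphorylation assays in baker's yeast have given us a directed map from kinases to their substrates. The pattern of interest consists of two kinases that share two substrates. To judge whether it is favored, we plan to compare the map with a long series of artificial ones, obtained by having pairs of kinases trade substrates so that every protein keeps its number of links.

Consider what one trade does. It can change both the pattern's count, c, and the total of connected four-protein subgraphs, T. If trading doubled c but tripled T, the real map would look depleted by count yet enriched by concentration, c/T. Hence, specify your statistic first and examine both.

A trade also leaves all but two links intact. Successive maps therefore resemble each other, and thousands may underrepresent the true variation, inflating significance. Hence, require agreement in distributions and verdicts across four or more independently seeded series. Otherwise, trade more between samples and withhold judgment until they agree.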